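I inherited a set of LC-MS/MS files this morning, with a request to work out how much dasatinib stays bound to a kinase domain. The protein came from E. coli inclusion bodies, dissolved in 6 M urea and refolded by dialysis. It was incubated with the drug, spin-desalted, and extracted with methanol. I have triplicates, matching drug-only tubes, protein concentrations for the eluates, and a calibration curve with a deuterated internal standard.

The urea preparation makes me pause, because ATP and ADP from the host can remain on a protein even after that treatment. If I were quantifying either one, I would need an extract of protein that had received no ligand, since a ligand-only tube would miss what came from the cells.

But my analyte is dasatinib. It is a synthetic drug that E. coli does not make, and the protein first met it in the incubation. Cellular nucleotides will not be counted in its mass transition. The drug-only tubes are the right blank, and I can use the files as they are.

I will convert the analyte-to-standard peak ratios into moles, then subtract the mean amount that passed through the column without protein. Next I will divide each result by the moles of kinase recovered in that eluate. Using the amount loaded would make column losses look like poor binding.

I will report the mean and spread of the triplicates, describing the occupancy as a minimum because some drug may dissociate during the spin.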